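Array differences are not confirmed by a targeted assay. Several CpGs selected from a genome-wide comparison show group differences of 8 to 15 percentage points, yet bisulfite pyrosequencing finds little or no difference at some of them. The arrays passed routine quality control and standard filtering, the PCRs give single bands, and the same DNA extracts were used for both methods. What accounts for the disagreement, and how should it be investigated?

The likeliest explanation, when only some sites fail, is that those array probes are measuring something other than methylation at the intended CpG. Standard filters miss some cross-hybridizing probes and variants at the CpG or extension base. Selection also inflates the largest differences, but with the same extracts only the technical part of that inflation, including batch effects, should disappear.

Start by plotting array against pyrosequencing values for each sample at each site. If you validated a subset, recalculate the array difference in that subset. Two or three array clusters suggest a variant, which you can confirm by genotyping. If the site is on X, plot the sexes separately and check it against a recent SNP mask, since an older list may contain no X probes. Array variation with flat pyrosequencing suggests cross-hybridization, so consult current masks and align the probe to a bisulfite-converted genome, allowing partial matches at its 3' end. Disagreement that follows slide, row or conversion plate suggests batch, so refit with those terms and check that the difference exists before batch correction. ComBat can exaggerate differences in unbalanced designs.

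Next, test the pyrosequencing, since a single band does not show that an assay is quantitative. Confirm the genome build, strand and exact CpG, and compare that position alone, because averaging neighbors can dilute a real effect. Run 0, 25, 50, 75 and 100 percent methylated standards in triplicate. A curved or compressed response indicates amplification bias, which can hide a difference of this size. Try a higher annealing temperature, or redesign primers to avoid CpGs and SNPs. Scattered replicates call for more template, and failed conversion controls call for fresh conversion.

If the standards read correctly and the position is right, favor the pyrosequencing and report the site as unconfirmed. For important sites that remain ambiguous, use deep bisulfite amplicon sequencing with independent primers, including one successfully confirmed site as a positive control.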